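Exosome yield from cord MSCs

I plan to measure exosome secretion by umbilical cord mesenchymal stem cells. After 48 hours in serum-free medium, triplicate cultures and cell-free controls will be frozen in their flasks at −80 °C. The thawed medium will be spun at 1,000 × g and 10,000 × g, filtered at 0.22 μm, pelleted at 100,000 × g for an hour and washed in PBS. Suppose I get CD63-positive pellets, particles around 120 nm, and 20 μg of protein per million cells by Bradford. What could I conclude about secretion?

For 48 hours, each cell sits attached to the flask, releasing vesicles into the medium. It then enters the freezer, still under that medium and without cryoprotectant. Ice forms, salts concentrate, and its membranes are damaged. On thawing, most cells rupture and spill their contents into the liquid about to be collected. These include fragments of endoplasmic reticulum and plasma membrane, ribosomes, and CD63-rich endosomal vesicles that had never been secreted.

The purification cannot undo this. The slow spins remove nuclei and large debris, but broken membranes reseal into small vesicles that pass a 0.22 μm filter and pellet at 100,000 × g, even after washing. They can be both CD63-positive and around 120 nm. Cell-free controls will look clean because they contain no cells to break.

The contamination is likely to be large. A million cells contain roughly a few hundred micrograms of protein, so recovery of only 5–10% could supply the entire 20 μg. True small-vesicle yields are often, roughly, a few micrograms or less per million cells.

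No secretion yield can therefore be inferred, because the pellet is a mixture probably dominated by material released through freezing and thawing. The medium should instead be removed from living cells, cleared at about 300 × g and 2,000 × g, then at 10,000 × g, and only afterwards frozen. Cell number and viability should be recorded at harvest, and pellets checked for calnexin alongside CD63. Any flasks already frozen need to be replaced with fresh cultures.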